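Dear colleague,

Subtracting a blocked response tells you what the blocker did, which may be more than its label promises.

People studying DNA replication add mirin to stop a nuclease from destroying reversed forks, structures formed when copying stalls. They count the extra forks as rescued. But mirin also affects a competing restart pathway, possibly causing more reversal, so destruction can be exaggerated.

People studying honey remove its peroxide with catalase and measure how much better bacteria grow. But catalase can also blunt a second antibacterial substance, methylglyoxal, by an uncertain mechanism. In each case, the intended target may collect credit earned elsewhere.

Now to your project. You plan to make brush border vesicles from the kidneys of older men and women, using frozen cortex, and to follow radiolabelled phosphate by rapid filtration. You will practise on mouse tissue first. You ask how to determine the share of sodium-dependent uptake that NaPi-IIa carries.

The literature will offer you LC-1, which would be your mirin or catalase. Though published against NaPi-IIa, it also stops NaPi-IIb and NaPi-IIc, whose uptake would be miscounted just as methylglyoxal's activity is. Together they carry roughly 20–40% in human vesicles, enough to as much as double your estimate. Your practice runs would give no warning, because they carry almost none in mice.

Fortunately, you can use a selective inhibitor, BAY-767. Titrate it and LC-1 from 1 nM to 100 µM, watching for plateaus. Then give separate portions of each preparation vehicle, BAY-767 or LC-1, and measure ten-second uptakes at 25°C in NaCl and KCl. After subtracting KCl uptake, take vehicle minus BAY-767 as NaPi-IIa, BAY-767 minus LC-1 as NaPi-IIb/c, and the residue as non-SLC34 transport. Divide each by that donor's vehicle value.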